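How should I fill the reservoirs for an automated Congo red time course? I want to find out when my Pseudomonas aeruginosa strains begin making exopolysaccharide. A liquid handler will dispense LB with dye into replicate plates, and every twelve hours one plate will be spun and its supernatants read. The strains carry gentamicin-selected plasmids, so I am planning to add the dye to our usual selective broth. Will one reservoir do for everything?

Each reading measures the dye left after spinning, so it falls whenever dye sediments, whether bound to cells or simply insoluble. Gentamicin precipitates Congo red in LB, which means your selective broth would produce dye loss that you could mistake for the onset of polysaccharide production. The basis for this is hands-on observation, without a controlled test. Keep gentamicin for propagating the strains, but exclude it from all assay and control wells. Fill one reservoir with gentamicin-free LB plus dye, and a second with plain LB for the dye-free culture blanks.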